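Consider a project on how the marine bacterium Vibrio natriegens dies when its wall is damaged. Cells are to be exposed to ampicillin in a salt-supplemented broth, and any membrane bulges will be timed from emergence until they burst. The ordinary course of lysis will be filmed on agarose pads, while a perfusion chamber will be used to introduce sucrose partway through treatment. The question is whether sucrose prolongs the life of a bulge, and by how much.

Give the sucrose chamber a partner that lacks only sucrose. Use the same device, flow rate and ampicillin concentration, and perform the medium switch at the same moment. The effect of sucrose is the mean bulge lifetime in the treated chamber minus that in this flow-only control.

Subtracting the pad value would count any influence of the device as protection. In E. coli MG1655 growing in LB at 37°C with 50 μg/mL cephalexin, perfusion by itself lengthens average bulge lifetime. The likely reason is that flow pulls some bulges off their cells, after which they can remain intact without growing. The effect is not established for Vibrio in ampicillin, so allow for a shift from the first experiment onward.

To examine your own apparatus, divide one culture between pad and chamber, both with ampicillin broth and no sucrose, and score them alike. A reproducible difference rules out the pad as a control. If chamber lifetimes are longer, try recording detachment separately and giving the detached fraction for each condition. Base the conclusion about sucrose on the two chambers.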